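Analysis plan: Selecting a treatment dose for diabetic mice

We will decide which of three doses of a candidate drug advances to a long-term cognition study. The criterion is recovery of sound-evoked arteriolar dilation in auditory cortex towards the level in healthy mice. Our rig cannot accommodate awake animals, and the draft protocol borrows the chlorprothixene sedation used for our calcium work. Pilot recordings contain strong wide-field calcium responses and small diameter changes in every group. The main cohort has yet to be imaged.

Arterioles can almost stop dilating under chlorprothixene while wide-field neuronal signals remain nearly normal. Without a healthy response to recover towards, every dose could look useless, so the pilot will not inform selection.

We will omit chlorprothixene entirely, including as premedication, and maintain all groups on about 1% isoflurane. This postpones dilation but preserves or enlarges it, whereas levels above roughly 1.5% reportedly blunt it.

Once resting diameter is stable, we will present 2 seconds of 80 dB white noise and image arterioles matched for size and depth. A fresh anaesthetised pilot will fix the peak window and trial spacing. Trial averages will give dilation as 100 × (peak − baseline) / baseline, reported with resting diameter and timing.

Evidence on these agents is limited and inconsistent across laboratories. We will therefore rank doses only if healthy controls clearly exceed silent-trial variation and untreated diabetic mice show a deficit. Recovery will be (treated − untreated) / (healthy − untreated), using group means of per-mouse dilation. The ranking will apply to anaesthetised animals, since isoflurane also alters coupling.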